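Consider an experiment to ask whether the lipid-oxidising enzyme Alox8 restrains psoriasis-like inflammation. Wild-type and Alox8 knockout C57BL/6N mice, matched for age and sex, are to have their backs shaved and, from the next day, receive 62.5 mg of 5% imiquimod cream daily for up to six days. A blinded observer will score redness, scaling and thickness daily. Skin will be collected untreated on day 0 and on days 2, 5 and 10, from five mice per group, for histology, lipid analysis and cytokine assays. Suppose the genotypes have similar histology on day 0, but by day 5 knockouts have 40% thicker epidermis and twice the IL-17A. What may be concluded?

Alox8 acts on lipids in the epidermis, and imiquimod is applied through that same tissue. If the knockout had a leakier barrier, it might absorb more drug and only appear more responsive.

For this to explain the result, the knockout would need a barrier defect large enough to raise the effective dose substantially, and the response would have to be limited by penetration. Neither seems likely. The lipoxygenases essential for building the barrier are Alox12b and Aloxe3, which these mice retain, whereas Alox8 is expressed weakly in resting skin and induced by irritation. A substantial chronic leak also tends to provoke compensatory thickening and hyperkeratosis. Similar histology on day 0 argues against such a defect, although it cannot exclude a subtle one.

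A subtle difference should matter little under this regimen. Each application supplies about 3 mg of imiquimod, a heavy dose, to thin, relatively permeable mouse skin in a vehicle that itself promotes penetration. Repeated treatment then disrupts the barrier in both genotypes. A small initial advantage in uptake is therefore a poor explanation for twice the IL-17A on day 5.

The two findings also agree biologically, since IL-17A promotes keratinocyte proliferation and epidermal thickening. Provided the differences are clear against the variation among the five mice per group, we may conclude that **Alox8 restrains imiquimod-induced psoriasis-like inflammation, and its loss increases both epidermal hyperplasia and the IL-17A response.** The day 2 and day 10 samples will show whether onset is also earlier or resolution slower, and the lipid analysis will suggest which Alox8 products might be responsible.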